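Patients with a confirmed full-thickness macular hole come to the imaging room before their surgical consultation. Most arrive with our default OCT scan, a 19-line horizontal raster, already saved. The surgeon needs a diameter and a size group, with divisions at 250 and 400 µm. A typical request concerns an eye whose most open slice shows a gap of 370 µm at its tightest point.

Calling this hole medium straight from the saved scan would probably put it one group too low. The diameter we need is the waist in the widest meridian. Many holes are oval, and roughly three quarters are widest away from horizontal.

1. Acquire about 24 radial sections, manually centered on the hole. This step matters most, because extra horizontal lines can find the center but cannot follow a tilted long axis.
2. Steady fixation with a target for the fellow eye, and reject decentered scans. Off-center cuts can exaggerate ovality.
3. Switch to the 1:1 µm display and choose the meridian where the hole is widest. Equal scaling keeps the shape undistorted.
4. Measure the narrowest gap in that section, parallel to the pigment epithelium. Avoid any operculum, since it is not the hole's wall. Report this value unadjusted.
5. Divide the perpendicular section's gap by this value. A ratio near one indicates a round hole, for which direction matters little and no correction is needed.
6. If only the raster is obtainable, treat it as an approximate lower bound and add 45 to 50 µm. Our example becomes about 420 µm. Report "370 µm, horizontal raster, probably large," because individual differences scatter by around 60 µm. Dense volumes probably need less added, but flag their borderline holes too.
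7. Retain raw horizontal values when a protocol or comparison trial uses them, so that like is compared with like.
8. Check the offset by averaging radial-minus-horizontal differences in eyes scanned both ways, and look for a trend with size. The evidence is limited to one center and device, and does not establish better prediction of surgical outcomes.
9. Repeat masked readings weeks later, plot differences against means, and double the standard deviation of the differences. Expect about 25 µm for experts, up to 60 µm for trainees, and 60 to 80 µm between graders. This checks precision only, since graders can share a scan bias.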